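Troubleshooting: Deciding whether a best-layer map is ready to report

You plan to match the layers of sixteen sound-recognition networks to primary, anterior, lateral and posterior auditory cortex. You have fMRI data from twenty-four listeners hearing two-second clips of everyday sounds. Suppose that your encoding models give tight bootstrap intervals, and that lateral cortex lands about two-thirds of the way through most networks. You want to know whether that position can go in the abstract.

A best-layer map arises from scoring every layer against brain responses with a chosen metric and keeping the winner, so it reflects the metric as well as the brain. In time-averaged auditory fMRI, regression and representational similarity analysis (RSA) each produce group maps that replicate closely across networks and regions, while agreeing only weakly with each other. One possible reason is that regression can downweight features the brain lacks, whereas RSA counts them all. Your bootstrap holds the metric fixed, so its tight intervals overstate how firmly the position is known. Scanning more people will not cure that.

To diagnose your map, work through these steps.

1. Obtain regression choices for each listener. Fit cross-validated ridge models from each layer's time-averaged activations, keep each voxel's best layer by noise-corrected explained variance, and take the median within each region.
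2. Obtain RSA choices for each listener. After z-scoring units and voxels, calculate one minus the Pearson correlation between the patterns for every two clips. Keep the layer whose dissimilarities give the highest Spearman correlation with the region's.
3. Put the choices on a relative depth scale from 0 to 1, and average over listeners.
4. Split the listeners into halves of twelve. For each metric, correlate the halves' average depths across the 64 network-region pairs to estimate reliability.
5. Correlate those depths between metrics. If this value falls well below both reliabilities, the map depends on the method.
6. Compare regional depths, paired within network, once under each metric.

The surviving result may be coarse. Among trained networks that predict better than a standard spectrotemporal filter model, both metrics match non-primary regions to deeper layers than primary cortex. Put the ordering your two analyses share in the abstract, and give "two-thirds" in the results as the regression estimate.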